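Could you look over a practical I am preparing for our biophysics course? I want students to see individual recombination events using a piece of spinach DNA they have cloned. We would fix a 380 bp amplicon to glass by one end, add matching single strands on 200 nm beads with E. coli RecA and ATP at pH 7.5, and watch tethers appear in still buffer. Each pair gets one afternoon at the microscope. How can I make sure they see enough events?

Spend your preparation time on the surface DNA, because that blunt amplicon will give students almost no exchange under these conditions. Make the anchored strand fully complementary to the invader, and pair it with a centered 304-nucleotide outgoing strand. This leaves 38 single-stranded nucleotides at each end, which probably give the filament an easier start. Remove bare anchor strands by gel purification. Plan on one lasting tether per five to ten encounters, against about one per hundred without RecA. These yields are not widely established, so rehearse both conditions before fixing the timetable.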